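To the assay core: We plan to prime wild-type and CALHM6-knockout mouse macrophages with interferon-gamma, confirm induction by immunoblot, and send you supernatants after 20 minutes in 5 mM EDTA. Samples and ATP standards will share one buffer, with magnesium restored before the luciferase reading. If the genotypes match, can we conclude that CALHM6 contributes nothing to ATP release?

Reply: EDTA inhibiting luciferase is the obvious worry, but your added magnesium and matched standards cover that.

Our concern is that you verify manufacture, while your readout requires arrival. A molecule in the wrong compartment looks inactive however plentiful it is. Locust neurons, for instance, take up calcium dyes but expel them or pack them into internal compartments, so healthy cells seem unresponsive.

Your blot would count CALHM6 anywhere in the cell, and it probably stays inside until recruited to the surface. Matching genotypes could therefore make you dismiss a real contribution.

Unlike CALHM1, even strongly induced CALHM6 gives no detectable ATP release on brief calcium removal. Please start with resting cells in normal calcium-containing medium, and add 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156, which slows ATP breakdown. Give control wells of each genotype the inhibitor alone. Send us the supernatants after three hours at 37°C without a medium change.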